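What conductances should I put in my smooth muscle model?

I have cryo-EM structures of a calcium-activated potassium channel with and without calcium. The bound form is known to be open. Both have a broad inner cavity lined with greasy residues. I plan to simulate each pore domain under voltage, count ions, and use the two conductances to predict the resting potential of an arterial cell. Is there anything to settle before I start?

You could predict a large resting potassium leak that does not exist. Holding the backbone in place can keep a closed cavity wet and conducting, because expelling water may require the inner helices to move together. Free side chains are not enough.

For both structures, equilibrate with restraints, remove all protein position restraints, and run at least 200 ns without voltage, until cavity water and helix spacing plateau. Then count ions, still unrestrained. Treat the relaxed calcium-free pore as non-conducting only if hydration and current both fall well below the open control.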